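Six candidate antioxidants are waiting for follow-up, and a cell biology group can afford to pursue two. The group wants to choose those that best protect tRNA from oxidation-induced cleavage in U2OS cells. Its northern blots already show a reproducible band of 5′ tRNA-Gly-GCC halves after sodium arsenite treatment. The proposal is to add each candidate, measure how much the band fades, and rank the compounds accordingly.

A protection score is meaningful only if the band depends on oxidation, so begin with its origin. As a rough model, H = C × (1 − R), where H is the yield of halves, C is cleavage and R is the share resealed.

C rises when RNases escape RNH1. R probably falls when oxidation inactivates the ligase RTCB. Arsenite raises C alone, and even N-acetylcysteine (NAC) cannot prevent that, so a good antioxidant could score zero. Peroxide inhibits RTCB without raising C, leaving almost no band to suppress. Menadione moves both terms, and NAC abolishes its effect.

It follows that the challenge should be 100 µM menadione for 2 hours. Measure H as halves over total signal for that tRNA, then calculate:

protection = (H with menadione − H with menadione and candidate) / (H with menadione − H with vehicle).

Include each candidate alone, and use 5 mM NAC as a reference that should score near one. Thiols can react with menadione itself, so confirm non-thiol rescue and treat high-scoring thiols cautiously. Not all laboratories see the same pattern, so establish induction and rescue in these cultures before ranking anything.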